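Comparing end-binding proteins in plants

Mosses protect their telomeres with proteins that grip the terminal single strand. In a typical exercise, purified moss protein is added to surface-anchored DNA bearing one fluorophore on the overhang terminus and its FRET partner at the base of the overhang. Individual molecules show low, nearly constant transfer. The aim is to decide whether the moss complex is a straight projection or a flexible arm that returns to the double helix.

Either structure could produce this signal. An arm that returns to the far side of the helix, several base pairs in, may never get close enough to a junction acceptor to stand out. Near the Förster radius, a couple of nanometers can halve the efficiency.

To distinguish them, retain the terminal donor and test three acceptor sites side by side: the junction, about four base pairs in, and about eight. These sample different faces of the helix as well as different depths, and the best must be found by experiment. Establish free and bound levels for each. Then search hundreds of traces, with exposures no longer than 100 ms, for brief rises. Report how many molecules fluctuate, and compare the range they cover at each site.

Attribute rises to looping only if they continue after washout, do not depend on protein concentration, and come from complexes that resist competitor DNA. Such behavior is documented in only one system and cannot be assumed for moss. Low signals at all three sites make a much stronger case for extension than one alone.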